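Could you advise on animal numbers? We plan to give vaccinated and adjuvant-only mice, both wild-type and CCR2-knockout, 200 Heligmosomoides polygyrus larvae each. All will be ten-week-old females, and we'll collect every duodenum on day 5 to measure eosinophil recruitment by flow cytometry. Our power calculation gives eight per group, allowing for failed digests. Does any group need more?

Unequal losses are worth considering whenever a tissue-damaging challenge meets a host that may tolerate it badly, because one group can vanish before measurement. In this model, unvaccinated CCR2 knockouts can die with intestinal bleeding, leaving a hole in a week-four worm count.

Those deaths, though, come on days 7–9, when the larvae break back into the lumen. Your experiment ends on day 5, with the larvae still in the wall, so no mouse will reach that stage. Early tissue also suits a question about recruitment.

Order eight for each group, thirty-two altogether, monitor them as usual, and analyse genotype, vaccination and their interaction.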